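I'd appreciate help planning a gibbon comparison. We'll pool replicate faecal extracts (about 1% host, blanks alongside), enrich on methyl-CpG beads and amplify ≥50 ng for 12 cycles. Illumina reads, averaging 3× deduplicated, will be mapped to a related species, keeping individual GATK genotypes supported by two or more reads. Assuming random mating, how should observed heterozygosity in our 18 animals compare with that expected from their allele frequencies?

Random mating predicts close agreement in the true genotypes, but calling a heterozygote requires seeing both alleles. With two reads, you miss one allele half the time, with three a quarter of the time, and with four an eighth. For Poisson coverage averaging 3× and your two-read cutoff, roughly a quarter of retained heterozygous sites will show only one allele. Uneven enrichment and GATK's reluctance to trust a single alternative read will probably increase that loss. Pooling extracts helps library complexity, but cannot restore alleles you never sequenced.

Allele frequencies suffer much less, because heterozygotes are miscalled in both directions, so expected heterozygosity stays comparatively intact. Mapping to a related species adds some reference bias, while collapsed paralogues and errors add false heterozygotes, but after normal filtering these are unlikely to offset so large a loss.

Expect observed heterozygosity to fall well below expectation, by roughly 25–45%, giving a spurious inbreeding coefficient of about 0.25–0.45, with the shallowest samples looking most inbred. I would estimate heterozygosity and inbreeding from genotype likelihoods, using ANGSD and ngsF for example, or sequence fewer loci to at least 10–15×. Plotting each animal's heterozygosity against its depth will help expose the artefact.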